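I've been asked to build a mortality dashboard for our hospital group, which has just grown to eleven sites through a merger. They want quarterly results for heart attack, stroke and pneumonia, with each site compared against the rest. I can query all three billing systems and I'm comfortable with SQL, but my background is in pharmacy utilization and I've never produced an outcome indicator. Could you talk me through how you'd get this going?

I'd build an observed-to-expected mortality ratio for each condition from a published specification, starting with one condition across all three systems. If you're in the US, the AHRQ Inpatient Quality Indicators cover all three conditions and come with code lists and free risk-adjustment software.

1. Agree on the outcome. In-hospital death is practical now. Thirty-day mortality is fairer if you can link death records, because discharge habits affect it less.
2. Build one table with a row per stay, covering about three years. Include site, dates, age, sex, diagnoses, present-on-admission flags, admission source and discharge status. Merge interim bills and link transfers.
3. Check that the systems agree. Compare discharge codes, diagnoses per stay, and how each handles emergency department deaths, observation stays and hospice conversions. Many heart attack deaths occur on the arrival day, so a site that bills them as outpatient visits will look better. If sites differ, add emergency deaths with heart attack listed first to both deaths and cases, or failing that exclude all same-day stays everywhere, and show this beside the standard figure. Reconcile deaths against an independent register and review about 20 charts per site.
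4. Calculate expected deaths. Use the AHRQ software, or fit a pooled logistic model with age, sex, stroke type or infarct type, and Elixhauser comorbidities. Use only conditions present on admission, so complications don't excuse deaths. Sum the predicted risks by site and divide observed deaths by that total.
5. Compare sites on funnel plots with 95% and 99.8% limits. Benchmark each against the other ten, so a large site isn't compared largely with itself. With 33 comparisons, expect one or two outside the 95% limits by chance.
6. Refresh quarterly, but show rolling 12-month results with counts and intervals. A site with 50 cases and three expected deaths a quarter will swing wildly. Mark results based on fewer than about 25 cases as too sparse, and allow around 60 days for coding to finish.

Recruit a coder and a clinician early, and let sites see their patient lists privately before launch. Your stroke referral center may look worse simply because billing data capture severity poorly. Agree beforehand that a flag triggers a data check and then a case review, and resist requests for a league table.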